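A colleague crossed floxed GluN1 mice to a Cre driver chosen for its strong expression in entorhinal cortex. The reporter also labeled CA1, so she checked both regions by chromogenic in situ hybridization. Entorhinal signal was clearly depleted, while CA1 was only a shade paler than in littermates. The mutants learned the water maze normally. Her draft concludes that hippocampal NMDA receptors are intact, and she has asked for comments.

That conclusion is unsupported. With Cre active in CA1, roughly half the neurons could lack NMDA currents despite these observations. Chromogenic staining is nonlinear, stained cells probably mask negative neighbors, and the remaining neurons may support learning. She should record spontaneous excitatory currents in several mutants and floxed controls, near −77 mV in magnesium-free solution with 15 µM glycine and GABA blockers. Cells are negative if 20 µM NBQX eliminates their clear, fast events, and positive if slow events persist until 50 µM D-AP5 is added. Essentially all controls should be positive. She can then report the negative fraction with its interval.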